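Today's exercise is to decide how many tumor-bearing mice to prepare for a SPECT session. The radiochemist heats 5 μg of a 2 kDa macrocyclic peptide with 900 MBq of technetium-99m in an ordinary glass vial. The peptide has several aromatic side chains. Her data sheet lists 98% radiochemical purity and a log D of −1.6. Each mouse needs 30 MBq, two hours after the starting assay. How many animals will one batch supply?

Multiply starting activity by purity and the decay factor, 0.79, and you get about 700 MBq, or 23 mice. But you have left out recovery, the fraction that actually leaves the vial. A chromatogram cannot give you that number.

Aromatic patches can stick to glass even when the whole complex prefers water. With only 5 μg present, allow for losing more than four fifths. An estimate from generic surface binding capacity may give half that loss or less. Put a recovery of 0.2 into the product and you have 140 MBq, so plan on four mice at most.

To supply more, use silanized glass and raise the peptide to about 15 μg. That is 7.5 nmol, giving 120 GBq/μmol. Will the images suffer? They need not, because tumor uptake can be highest with some carrier present, probably through blocking of binding sites elsewhere. Check this by biodistribution in your model.

These expectations rest on little evidence, so rehearse the full batch, divide decay-corrected withdrawn activity by starting activity, and order mice from that measured recovery.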